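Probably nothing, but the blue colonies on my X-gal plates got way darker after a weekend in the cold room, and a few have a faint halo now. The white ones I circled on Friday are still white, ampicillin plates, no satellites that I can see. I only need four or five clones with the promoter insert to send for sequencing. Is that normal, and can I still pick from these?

Yes, that's normal, and you can still pick. Beta-galactosidase keeps cleaving X-gal in the cold, so blues deepen and a little product spreads into a halo. It actually helps your screen, since colonies that are still white are less likely to be weak blues.

Pick six to eight well-isolated circled whites into 3 to 5 mL of LB with 100 µg/mL ampicillin, patching each onto a fresh plate as a backup. If one is touching a blue colony, restreak it first.

Grow them overnight, miniprep, and confirm the insert by digest or PCR before sending your four or five. If you run short, try any pale blues, as a promoter insert can leave some lacZ expression.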